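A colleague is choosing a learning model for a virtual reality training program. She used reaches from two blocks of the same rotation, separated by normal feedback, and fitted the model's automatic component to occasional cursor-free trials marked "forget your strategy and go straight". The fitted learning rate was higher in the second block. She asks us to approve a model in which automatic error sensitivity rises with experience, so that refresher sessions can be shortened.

Most people would start by fitting those probes too, but the fit treats leftover aiming as recalibration. Recalled strategies make aiming much larger early in relearning, so slight leakage can raise the fitted rate without any rise in sensitivity. Before shortening sessions, refit on new data with the cursor clamped 15° off target, participants told to ignore it, and ten no-feedback cycles ending each exposure. Wash out fully, and include first-exposure controls with matched normal-feedback practice, because washout feedback itself reduces later adaptation. Approve the model only if the increase survives.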